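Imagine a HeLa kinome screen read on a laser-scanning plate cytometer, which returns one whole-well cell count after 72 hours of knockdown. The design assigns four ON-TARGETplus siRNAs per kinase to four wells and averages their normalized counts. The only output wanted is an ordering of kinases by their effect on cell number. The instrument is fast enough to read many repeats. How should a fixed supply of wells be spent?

Write one well's score as y = g + s + e, where g is the gene's effect, s is the deviation peculiar to that sequence, and e is technical noise. Let s and e be independent, with variances S and E. Averaging k independent sequences, each measured r times, gives an error variance of

V = S/k + E/(kr).

Repeats share both g and s, while different sequences share only g. Repeats generally correlate at about 0.5 or more and different sequences hardly at all, and S is the larger source of error. Yet increasing r leaves S/k untouched. With four sequences, going from two replicates to three removes only E/24. Spending those four wells on two new sequences in duplicate removes S/12 as well.

Now consider putting all four sequences in one well. If the mixture simply averaged their effects, which is only a possibility, duplicates would give

V = S/4 + E/2,

compared with S/4 + E/8 for singles occupying four times the space. Algebra cannot tell us how a real mixture behaves. In practice, pools can equal or exceed averaged singles in HeLa kinome screens, but laboratories disagree, so measure the difference.

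Run a plateful of random genes twice in each format. Obtain reference scores by averaging independent siRNAs from another vendor, so that agreement does not reward a shared s. Then compute

D = corr(pool, reference) − corr(mean of singles, reference).

Bootstrap genes to put an interval on D. Take singles if they clearly lead, or pools if the lower bound excludes a loss you would care about. If neither applies, or both correlations are near zero, enlarge the gene set or the reference.

If pools pass, screen two independent replicates at 5 nM per sequence, remove batch effects, and order kinases by mean Z-score. Spend the freed wells on increasing k, by testing the leading candidates with new individual sequences.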